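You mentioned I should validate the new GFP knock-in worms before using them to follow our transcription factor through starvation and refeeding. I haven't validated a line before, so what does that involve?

You need to show that the edit is correct and the tagged protein behaves normally. PCR across the insertion from outside the homology arms, sequence the whole product, and confirm homozygosity. Outcross two or three times, keeping two independent lines if possible.

Run an anti-GFP western to check for full-length fusion and free GFP (about 27 kDa). Use fed, starved and refed worms at your imaging times, since GFP can keep glowing after its partner is degraded. If fragments build up, measure abundance from the full-length band. RNAi against your factor should remove the signal, though neurons often resist it.

Then compare with wild type for growth, brood size, starvation survival, recovery on refeeding and induction of a known target gene. Include a null mutant if available, to show what a damaged protein would look like.

Image untagged worms at every stage, since gut autofluorescence changes with starvation. Score within about five minutes of mounting, because slide stress can itself move transcription factors.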